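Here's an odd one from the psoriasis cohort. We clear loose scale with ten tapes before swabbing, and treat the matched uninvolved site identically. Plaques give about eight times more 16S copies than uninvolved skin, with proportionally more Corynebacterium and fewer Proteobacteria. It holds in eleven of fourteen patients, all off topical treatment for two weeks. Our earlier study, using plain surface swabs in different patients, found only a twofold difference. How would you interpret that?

My best bet is that plaques really do yield more bacterial DNA, but stripping has widened the gap. Eleven of fourteen is reasonably consistent, though ten tapes won't reach equivalent layers at both sites.

- Stripping may remove most bacteria from uninvolved skin while leaving colonised scale on thick plaques. On healthy upper buttock, bacterial DNA can become undetectable by about 15 tapes, so ten may leave your controls near background. That depth may not hold everywhere, so check it on your sites. Exposed plaque may also release more material onto the swab.
- The Proteobacteria difference could reflect reagent background, which takes a larger share of low-yield samples. Compare the taxa and copy numbers with your blanks.
- Corynebacterium enrichment is plausible in psoriasis. Multiply proportions by total copies to estimate loads, since a fourfold lower Proteobacteria share would still mean twice as many copies.

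I wouldn't make much of eightfold versus twofold yet, because both patients and method changed. In six to eight patients, swab adjacent patches after zero, five and ten tapes at both sites, including tape and swab blanks. A ratio that widens as uninvolved counts fall supports depletion, while rising plaque counts suggest that scale was hiding bacteria. An eightfold gap before stripping points to cohort or assay differences. If uninvolved skin isn't reliably above blanks at ten tapes, use fewer.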